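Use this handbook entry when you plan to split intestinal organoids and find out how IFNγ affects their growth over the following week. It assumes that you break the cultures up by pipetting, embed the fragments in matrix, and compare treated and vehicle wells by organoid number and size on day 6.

1. Seed in medium without IFNγ. Adding it to the first medium saves a step, but even a normally tolerated dose can then reduce establishment, and the sparse wells look growth-inhibited. The reason for this sensitivity is unsettled.

2. Note the time and count the fragments, so that uneven seeding cannot pass for a treatment effect.

3. Wait before adding cytokine or vehicle. For mouse small intestine, 90 minutes avoids the loss at 0.25 ng/mL. Other species or dissociation methods may differ in both sensitivity and timing, so use 24 hours there as an inexpensive precaution.

4. Keep the dose low, because waiting does not make every dose safe. Human colon organoids can be harmed by 5 ng/mL even after a delay.

5. On day 6, record both viable organoids per seeded fragment and area per organoid, which distinguishes fewer organoids from smaller ones.

6. Skip the wait if your question changes to establishment or acute injury, since you would miss those early effects. For growth experiments, always keep it.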